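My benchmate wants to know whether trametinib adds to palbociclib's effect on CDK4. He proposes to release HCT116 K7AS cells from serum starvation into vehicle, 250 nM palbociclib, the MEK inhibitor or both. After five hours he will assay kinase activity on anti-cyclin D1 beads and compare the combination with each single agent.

His palbociclib arm will seem inert, which could give trametinib undeserved credit. With palbociclib alone, CDK4 activity and T172 phosphorylation persist on cyclin D1 beads yet decline on p21 beads, a consistent finding that still lacks numbers. He should assay both precipitates in every arm and present them individually, remembering that other treatments also lower the p21 signal. Lysate pRb phospho-T826 is the better guide, though its response is only casually documented. Once he sees serum raise it and palbociclib lower it, he should use it to set doses and judge the combination.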